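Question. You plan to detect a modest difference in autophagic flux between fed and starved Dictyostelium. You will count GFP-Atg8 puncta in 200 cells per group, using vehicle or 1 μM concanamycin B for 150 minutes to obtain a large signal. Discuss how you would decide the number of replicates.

Model answer. The design treats everything a blocker changes as one pathway's work. If another affected process feeds the measurement, replication merely makes a biased estimate precise. Similarly, the calcium chelator BAPTA-AM can stall general degradation, exaggerating calcium's specific role in mitochondrial disposal.

Here, counts can shift without autophagy by two hours, probably through side effects. Extra puncta would inflate flux, perhaps unequally between media.

Exposure must therefore be settled first. Pilot wild type and an atg1 knockout with the same reporter, in both media, with drug and vehicle at 30, 60, 90 and 120 minutes. Choose one time after lysosomes are impaired and wild type accumulates puncta, but before the knockout responds, even if inhibition is incomplete. Calculate replicates from the effect and between-experiment variation at that time.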